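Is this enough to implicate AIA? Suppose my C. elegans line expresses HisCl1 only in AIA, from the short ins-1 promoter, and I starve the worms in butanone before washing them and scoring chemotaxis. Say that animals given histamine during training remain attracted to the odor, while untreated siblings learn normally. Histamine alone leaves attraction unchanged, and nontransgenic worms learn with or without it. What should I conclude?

Most people would compare the treated and untreated groups and attribute the defect to silencing AIA, and here that is correct. Narrow AIA drivers mislead when worms carry on learning and someone takes that to mean the neuron is dispensable. That outcome calls for a broader gcy-28d line with HisCl1 knocked down in AIA. Your worms, however, would already be failing to learn, with controls covering both the drug and the transgene. Stay with your line and report that silencing AIA during training impairs aversive butanone learning.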